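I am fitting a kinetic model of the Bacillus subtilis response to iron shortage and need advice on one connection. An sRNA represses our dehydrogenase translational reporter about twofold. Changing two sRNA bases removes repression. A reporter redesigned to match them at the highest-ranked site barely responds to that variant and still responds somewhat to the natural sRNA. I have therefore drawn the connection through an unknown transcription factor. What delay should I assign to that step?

Mark the connection as unresolved before assigning any delay. Your observations also fit direct binding of the same sRNA segment at two sites. The redesigned reporter would then offer one good site to each sRNA and a full set to neither. An invented intermediate would distort your fitted rates.

First, exclude the highest-ranked site and search again across the leader and early coding sequence, using the 10–15 bases around your change. Accept wobble pairs and modest scores, and inspect the alignment yourself.

Next, diagram any additional duplex and restore its pairing to the variant, both alone and together with your existing edit. Preserve the local structure and translation start signals. The combined construct matters most.

Then measure every reporter with no sRNA, natural sRNA and variant. Express repression as that reporter's empty-vector activity over its activity with sRNA.

If the combined edit reverses specificity, check it by gel shift and model direct repression without the transcription factor. Do not assume that two sRNAs bind simultaneously unless you measure stoichiometry. If there is no other site, or combined repair fails, an intermediate remains possible, as do misfolding and a wrong site prediction.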